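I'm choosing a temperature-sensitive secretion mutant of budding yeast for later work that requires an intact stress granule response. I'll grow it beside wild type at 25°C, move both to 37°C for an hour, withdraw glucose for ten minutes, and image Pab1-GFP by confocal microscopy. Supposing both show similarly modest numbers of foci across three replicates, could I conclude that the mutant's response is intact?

Your conclusion would rest on equality with a single control whose normality is assumed. If that control is already inhibited, matching it may mean that both samples are impaired. In RNA splicing reporters, a supposedly neutral insert can carry an overlooked motif that suppresses a splice site, so real suppressors look inactive beside it.

Warmed wild type is your neutral insert, and trusting it could lead you to build a project on a defective strain.

An hour at 37°C can itself hold back granule assembly in starved yeast, so that result would leave the question open. Use about ten minutes in prewarmed 37°C medium, or try an hour at a semi-permissive 33°C, alongside fed and unshifted samples. Should wild type still respond poorly, ease the heating further, as longer starvation may let granules dissolve. Accept the mutant only if both strains respond about as well as at 25°C and you have confirmed that the shift blocks its secretion.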